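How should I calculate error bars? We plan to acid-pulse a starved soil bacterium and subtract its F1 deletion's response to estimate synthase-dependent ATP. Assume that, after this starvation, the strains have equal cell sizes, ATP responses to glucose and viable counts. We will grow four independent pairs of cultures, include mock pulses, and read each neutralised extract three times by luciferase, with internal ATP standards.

Most people would ask whether acid disturbs the luciferase, but neutralisation and internal standards cover that.

Error bars are useful only if the difference means what you think, and a disabled component can take unrelated jobs down with it. A domain swap intended to stop cleavage of the fly receptor Robo3 removes a partner's binding, so weak signalling could be blamed on the wrong thing. In starved Zymomonas, deleting F1 also weakens ATP production outside the synthase, and subtracting that strain can overstate the enzyme's share.

Such a bias needs a metabolically impaired mutant. Yours makes ATP from glucose as well as its parent after the same starvation, which is the condition for using it as background.

Go ahead with the subtraction. Average the three readings, calculate each mock-corrected rise per biomass, and subtract mutant from wild type within each pair. Report the mean and confidence interval of those four differences.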